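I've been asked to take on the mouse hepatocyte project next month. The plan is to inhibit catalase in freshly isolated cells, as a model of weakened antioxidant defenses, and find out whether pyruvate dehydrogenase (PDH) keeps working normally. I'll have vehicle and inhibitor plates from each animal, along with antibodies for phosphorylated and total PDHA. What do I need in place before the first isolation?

Above all, I need an activity assay. Catalase inhibition can lower PDH activity without detectably raising inhibitory phosphorylation, so a steady band could falsely reassure me. Peroxide can inhibit the complex by another route, the oxidation of DLAT cysteines.

I'll divide each plate between the blot and a mitochondrial lysate. In the lysate I'll follow pyruvate-dependent NADH formation, with lactate dehydrogenase blocked by 0.2 mM GNE-140. I'll also budget several hours for PEG exchange, to see reversible DLAT oxidation as band shifts.

Is this certain to settle the question? No. The assay does expose inhibition that the blot misses, but it can't tell me flux in a living hepatocyte. There may also be no hidden inhibition to find, since labs get differing results and primary cells remain an open question.

So my first isolations will be the check. If the readouts move oppositely, I'll keep the blot for direction. If activity sinks with a level or fainter band, I'll report activity and pursue DLAT oxidation.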